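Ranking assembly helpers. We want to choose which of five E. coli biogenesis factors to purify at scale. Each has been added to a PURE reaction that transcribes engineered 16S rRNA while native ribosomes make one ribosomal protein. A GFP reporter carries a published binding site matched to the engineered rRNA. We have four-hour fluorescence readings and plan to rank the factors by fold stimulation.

1. Before ranking, give native ribosomes alone this reporter and, separately, a normal one. Divide the first output by the second. This leak distorts fold stimulation, and labs disagree on its size, from undetectable to roughly 10%.
2. If it leaks, consider complementing both the standard strong Shine–Dalgarno (SD) sequence and the 16S anti-SD. Native pairing weakens, so leak can reach background, around 2%, improving discrimination.
3. Retest, because silence is not guaranteed, then repeat the factor reactions. New subunits may read other messages, since only native ribosomes must ignore the reporter.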